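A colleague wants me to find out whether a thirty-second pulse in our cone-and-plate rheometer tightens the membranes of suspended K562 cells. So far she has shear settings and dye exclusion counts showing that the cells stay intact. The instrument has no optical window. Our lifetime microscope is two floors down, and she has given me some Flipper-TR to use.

Normally I would carry the sample down and image it live, but the response could vanish on the way. Instead I'll stain before shearing and add paraformaldehyde to 4% the moment the cone stops, leaving it for 15 minutes. Membranes caught while stretched can still show longer lifetimes once fixed. My reference will be unsheared cells processed identically. Since this is unproven for rheometer shear, I'll fix hypoosmotically swollen and isotonic cells alongside. Should the swollen sample fail to read higher, I can't trust a negative and must fix earlier or find a live setup.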